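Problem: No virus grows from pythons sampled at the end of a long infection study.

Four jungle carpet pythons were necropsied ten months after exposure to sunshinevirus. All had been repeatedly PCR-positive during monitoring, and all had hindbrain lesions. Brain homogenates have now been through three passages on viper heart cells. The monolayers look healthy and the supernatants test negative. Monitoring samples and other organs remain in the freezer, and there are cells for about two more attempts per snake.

Culture each snake's archived oral-cloacal swab with the highest qPCR load, and use the other attempt for pooled liver and kidney. Brain commonly fails this late in infection despite its lesions, possibly because some damage is immune-mediated. Lung is also a poor source, even with inclusions.

1. Compare swabs from the whole monitoring period. Shedding fluctuates and generally weakens after roughly seven months, so the best specimen may long predate necropsy.
2. Vortex and clarify the chosen fluid, filter it at 0.45 µm, and include antibacterial and antifungal agents in the medium. These measures control the contamination that puts people off swabs.
3. Homogenise liver and kidney together, clarify, and inoculate a separate culture.
4. Passage roughly weekly, watch for syncytia, and confirm by supernatant qPCR. Run samples from uninfected snakes as controls.

If neither grows, try another strong swab when cells become available. Negative organs do not rule out infection. This advice rests on few animals, so keep spare material frozen and record which specimens work in your hands.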